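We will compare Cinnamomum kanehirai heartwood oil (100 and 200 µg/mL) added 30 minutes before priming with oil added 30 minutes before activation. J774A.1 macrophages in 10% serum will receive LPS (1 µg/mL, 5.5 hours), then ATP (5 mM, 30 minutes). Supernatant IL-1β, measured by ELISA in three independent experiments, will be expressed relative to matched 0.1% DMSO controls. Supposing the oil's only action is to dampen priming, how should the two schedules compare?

I start from what this timing comparison was built around: soluble inhibitors acting on macrophages in which LPS first builds up pro-IL-1β and NLRP3, and ATP then triggers processing and release. It relies on a working inflammasome, on priming being largely complete before the late addition, and on the compound reaching cells without killing them. J774A.1 cells have the necessary machinery, including ASC, and five hours of LPS should provide ample precursor.

An essential oil is less well behaved than a soluble drug, since it can evaporate or partition into serum and plastic. That could reduce its potency, but both schedules use the same medium, and the early dose is present when LPS signalling starts. I would not expect those losses to reverse the comparison.

I also wonder about toxicity, because oils at 100 to 200 µg/mL can damage membranes, and the early arm has 6.5 hours of exposure against one hour. Substantial cell loss could mimic a priming effect. However, killing would be a second action, which the supposition excludes. In the real experiment, a viability reading before ATP would check that assumption.

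So I expect oil added before LPS to lower IL-1β relative to its DMSO control, probably more at 200 than at 100 µg/mL. Oil added before ATP should leave IL-1β near 100% of control. A slight dip is possible because it overlaps the last half hour of priming, but most of the precursor will already have been made.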